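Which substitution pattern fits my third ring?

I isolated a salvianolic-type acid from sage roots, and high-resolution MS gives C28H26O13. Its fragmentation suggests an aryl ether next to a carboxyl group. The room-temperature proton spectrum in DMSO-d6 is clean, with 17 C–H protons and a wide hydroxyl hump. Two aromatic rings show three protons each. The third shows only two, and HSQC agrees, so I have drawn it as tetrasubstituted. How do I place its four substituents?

Best answer: First add a little D2O and count again, because 17 is only a lower bound. In these acids, individual aromatic and oxymethine signals can broaden into the baseline while everything else stays sharp. A 1,2,4-trisubstituted ring whose isolated proton is invisible then looks tetrasubstituted. Your HSQC cannot settle this, since carbon signals and cross-peaks can disappear too.

1. Calculate missing H = formula H − observed C–H − exchangeable H. You have 26 − 17 = 9 hydrogens to explain. Do not assign all nine to the hump without evidence for that many OH and COOH groups.

2. Integrate against a sharp one-proton signal and look for couplings without partners. An aromatic doublet of doublets near 8 and 2 Hz implies a meta proton, visible or not.

3. Add a few microlitres of D2O to the same tube and reacquire. This is the step that matters most. The OH and COOH signals will vanish, but you are looking for peaks that appear. Overlay the spectra, inspect the aromatic and oxymethine regions, and include even broad new singlets in your count.

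4. If carbons or correlations are still missing, record HSQC and HMBC warm, starting around 328 K, and read the carbon shifts from the cross-peaks.

5. If broadening persists, try methanol-d4 or acetone-d6, and keep whichever conditions give the most complete spectrum.

6. Now assign the ring substitution. Connect the units by HMBC, using NOESY where correlations across the ether are absent. A recovered proton may be the one that locates the linkage.

You are finished when every coupling has a partner and every atom is accounted for. The evidence for this remedy covers very few compounds, so treat the D2O amount and temperature as starting points, and let your own overlay and formula tell you how many protons were hidden.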